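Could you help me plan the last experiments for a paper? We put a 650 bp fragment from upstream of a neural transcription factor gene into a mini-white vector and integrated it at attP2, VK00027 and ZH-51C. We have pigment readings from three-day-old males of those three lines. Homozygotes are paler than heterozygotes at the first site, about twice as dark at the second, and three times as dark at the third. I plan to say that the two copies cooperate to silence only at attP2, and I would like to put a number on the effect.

Each of your readings combines the reporter's own output at that position with whatever the fragment does to it. The reporter's share may double in homozygotes at one site and climb something like tenfold at another. Your two darker lines could therefore both be undergoing pairing-sensitive silencing (PSS). The pale attP2 homozygotes are qualitative evidence of it, but none of the sites can be scored yet.

First, place the otherwise identical empty vector at all three sites. This matters most. Baselines have not been characterized widely enough to borrow one, and each applies only to its own position.

Second, raise all four genotypes for each site together. Keep to three-day-old males, and prepare independent extracts from 30 to 50 heads apiece.

Third, work out control pigment over fragment pigment separately for heterozygotes and homozygotes. These are your repression indices, with values over 1 meaning repression and values under 1 meaning activation.

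Fourth, divide the fragment line's heterozygote/homozygote ratio by that of its own control, including the uncertainty from all four means. Scores clearly exceeding 1 show PSS. Your threefold line would score 3 if its control rose ninefold, but 1, meaning little or no PSS, if the control also tripled. Expect an imprecise score at attP2 if those homozygotes approach the blank.

Fifth, bring the fragment and control lines into a Polycomb mutant background, including flies homozygous for the transgene, as single-copy flies may show nothing. Darkening confined to the fragment lines supports Polycomb dependence.

In the paper, give each site's four pigment values and two indices beside its score, so readers can see which zygosity changed. The sites may really differ, and a negative at one does not cancel a positive elsewhere. Limit the claim to adult eye reporter output, since the native neural locus needs its own test.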